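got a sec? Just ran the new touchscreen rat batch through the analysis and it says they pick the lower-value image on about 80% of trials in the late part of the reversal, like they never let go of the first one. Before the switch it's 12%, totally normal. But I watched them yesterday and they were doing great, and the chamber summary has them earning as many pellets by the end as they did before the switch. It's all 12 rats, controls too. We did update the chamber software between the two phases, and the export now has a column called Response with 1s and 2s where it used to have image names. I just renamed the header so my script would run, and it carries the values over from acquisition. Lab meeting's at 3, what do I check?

It's almost certainly the coding, given the normal pellet counts. My bet is that the 1s and 2s don't match your stored image names, so the acquisition values never update and correct reversal choices get scored as lower-value.

1. Print choice, reward and both values for one rat across the switch. If the values freeze, or new entries called 1 and 2 appear, that's your bug.
2. Find out what Response means from the schedule settings, or run a few trials by hand. It could be image, side or correct/incorrect. Side alone should give about 50% if positions are randomised.
3. Tabulate Response against reward late in reversal. If one code is chosen about 80% of the time and earns most of the pellets, the rats have reversed.
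4. Convert the codes back to image names, per rat if you counterbalanced, and rerun from an untouched export. If they're sides, you'll also need each trial's image positions.
5. If the values do update, check that the reward column survived the software change and that any hard-coded correct image switches at reversal.

If it isn't fixed by 3, show pellets per trial across the switch and say the choice analysis is awaiting a recode after the export change. Afterwards, make the script stop on any unrecognised label.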